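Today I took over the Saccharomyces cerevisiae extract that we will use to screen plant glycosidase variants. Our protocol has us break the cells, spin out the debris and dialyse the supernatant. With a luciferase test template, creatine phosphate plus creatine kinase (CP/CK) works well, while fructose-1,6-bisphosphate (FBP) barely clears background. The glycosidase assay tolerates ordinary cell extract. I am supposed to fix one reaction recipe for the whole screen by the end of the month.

So far I only know which source suits dialysed extract. CP/CK regenerates ATP by itself, but FBP has to pass through the extract's glycolytic enzymes, and small molecules they need probably left in the dialysis buffer. My first job is therefore to make undialysed extract.

In Pichia, leaving out desalting can turn FBP from the loser into roughly a twofold winner. That rests on little evidence, and although FBP can power Saccharomyces extract, it has not been shown to be better there. I'll have to measure it.

1. I'll resuspend washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. I'll bead-beat cold with 0.5 mm zirconia beads, initially for two 15-second cycles, then spin at 1,500 g for five minutes and 8,000 g for ten.

2. I'll dialyse just one portion and try both sources in both portions, at 20 mM with 35% extract. Luciferase stays the reporter throughout, and every condition gets a no-template blank.

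3. In crude extract, I'll run all eight combinations with and without 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate, in triplicate, keeping only what helps. NAD may cost me yield, and I can't count on these additives to rescue dialysed material.

4. FBP interacts with magnesium, buffer and nucleotides, so I'll vary them together, along with potassium, in a central composite design with squared and pairwise terms. I'll start around 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. CP/CK gets its own optimisation.

5. I'll check lack of fit and predicted R², then repeat the best recipes in independently made extracts.

The screen will use crude extract with FBP if that at least equals my best CP/CK condition.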